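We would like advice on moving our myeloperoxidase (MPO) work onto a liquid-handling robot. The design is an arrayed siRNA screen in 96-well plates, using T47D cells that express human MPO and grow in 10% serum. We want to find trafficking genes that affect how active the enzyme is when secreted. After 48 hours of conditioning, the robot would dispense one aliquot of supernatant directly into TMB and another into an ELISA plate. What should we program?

The most important addition to your program is catalase in the culture wells. MPO secreted by T47D is irreversibly inactivated by hydrogen peroxide in the medium, and your serum will not stop that. The inactive protein still contributes to the ELISA. Losses are known to vary between cell lines, and they might vary between knockdowns too, so you cannot count on normalization to control wells to cancel them.

1. Begin conditioning by exchanging every well, controls included, into serum-containing medium with 0.5 µM catalase. T47D cells tolerate this amount, although the dose required for full protection is still an open question.
2. At 24 hours, have the robot replace it with freshly prepared catalase medium. Continuous coverage preserves nearly all of the activity.
3. At 48 hours, collect the supernatants and add 50 nM catalase as a safeguard. Do not shorten the program to this step alone, as the damage would already be done.
4. Drop the direct transfer into TMB, because catalase would break down the reagent's peroxide. Send the samples to high-binding plates coated with 2 µg/mL polyclonal anti-MPO antibody, and let the enzyme bind.
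5. Run the plate washer, dispense TMB, and develop for 30–45 minutes, using the same interval on every plate.
6. Keep your separate ELISA plate. People who run this assay find that the activity reaction can destroy antigen, so reusing wells is a poor economy.
7. Put a purified MPO dilution series on both plates, and calculate calibrated activity divided by calibrated antigen for each culture well.

Before committing the library, take one plate of control cells through the whole sequence. If its specific activity sits well under that of purified MPO, increase the catalase and repeat. Once it comes close, fix that concentration for every well and start the screen.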